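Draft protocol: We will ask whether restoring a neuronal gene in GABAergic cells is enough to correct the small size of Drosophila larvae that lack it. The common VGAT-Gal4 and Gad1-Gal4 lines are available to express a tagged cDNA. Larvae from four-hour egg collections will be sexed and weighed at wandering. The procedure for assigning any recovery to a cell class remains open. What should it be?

Comments: As drafted, cell identity would rest on borrowed regulatory DNA. Such labels can be active in several populations, and a pooled measurement hides which one contributed. In mouse midbrain, a reporter used to collect dopamine neurons also marks other neurons, whose transcripts end up in the supposed dopamine profile.

Your pooled measurement is weight. Recovery driven by unintended cells would make GABAergic expression look sufficient.

Neither larval pattern is confined to GABA-positive neurons, and the two differ. In particular, VGAT-Gal4 adds the insulin-producing cells (IPCs), which regulate growth. Both drivers could restore size through different neurons, so include these steps regardless of insulin signalling results.

1. Stain for the tag, GABA and Ilp2 when growth first diverges.
2. Express the cDNA in mutants with Ilp2-Gal4.
3. Repeat the VGAT-Gal4 cross with Ilp2-LexA and LexAop-Gal80, confirming that IPCs lose the tag. Recovery that depends on them should disappear.
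4. Report sufficiency by driver name until an intersection validated by GABA staining supports more.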